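An enzymologist would expect a fuller set of nucleotides to help a polymerase lengthen a primer. With certain RNA polymerases, however, adding one more nucleotide abolishes the weak product from an ill-fitting primer, probably by taking the position that the primer needs.

A microbiologist might likewise expect a thriving fungus to respond best to a nearby bacterium. In fact, sparse growth makes pigment clearly and dense growth barely does, possibly because each cell gets less of the inducing compound. In both cases, extra claimants on a fixed resource seem to weaken the response being measured.

**Worked case**

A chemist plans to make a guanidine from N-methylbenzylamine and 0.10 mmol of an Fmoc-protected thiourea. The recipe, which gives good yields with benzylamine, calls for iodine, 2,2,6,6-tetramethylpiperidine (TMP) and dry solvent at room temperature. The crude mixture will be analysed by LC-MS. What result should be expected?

Count the claimants on the carbodiimide formed from the thiourea. There are two, because TMP has an NH of its own. Success with primary benzylamine does not show that a secondary amine will win this contest. Suspect a lower yield, with a by-product at a neutral mass of thiourea + 107.16 Da.

Bulky as it is, TMP is known to intercept the carbodiimide when the partner is a morpholino NH, giving the major side products. The remedy there is a large excess of N-ethylmorpholine, which forms no stable adduct, raises the yield and preserves Fmoc. N-methylbenzylamine needs its own pilot. Beside the TMP reaction, run one in dichloromethane with 1–2 mmol of N-ethylmorpholine instead, adding the thiourea last, and adopt it if the by-product gives way to the desired guanidine.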